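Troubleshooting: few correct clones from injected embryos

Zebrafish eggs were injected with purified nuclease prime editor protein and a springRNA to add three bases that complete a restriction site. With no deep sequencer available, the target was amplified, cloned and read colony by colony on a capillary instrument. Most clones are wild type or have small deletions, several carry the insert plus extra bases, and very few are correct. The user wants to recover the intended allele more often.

The usual fix is to add an abasic spacer and score only mutant clones, but this can show improvement where yield has not changed. In embryos, the spacer removes scaffold-containing products without the gain in exact ones seen in human cell culture. Switch to a pegRNA carrying a homology arm of about 13 nt, which typically multiplies exact insertions severalfold. Divide correct clones by all sequenced clones, including wild type. Evidence comes from few loci, so check both guides at yours, picking enough colonies to measure frequencies of a few percent.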